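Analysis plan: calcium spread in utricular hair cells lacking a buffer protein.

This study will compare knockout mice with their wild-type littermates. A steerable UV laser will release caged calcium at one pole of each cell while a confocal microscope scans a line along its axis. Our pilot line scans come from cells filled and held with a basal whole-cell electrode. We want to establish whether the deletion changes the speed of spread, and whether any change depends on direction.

Line scans of this kind record calcium moving through whatever buffers the cell contains. An open electrode washes out native buffers, potentially erasing the genotype difference, and keeps delivering unphotolyzed cage, which probably acts as a calcium sink. The resulting slowing and false directionality matter more than control of concentrations, so the primary analysis will use only unpatched, ester-loaded cells and exclude the pilot scans.

Tissue will receive NP-EGTA AM and Fluo-4 AM, each at 20 µM, in DMEM plus 250 µM sulfinpyrazone for 40 minutes at 37°C. After three L-15 rinses, it will be imaged immediately at room temperature. We will first check that utricles tolerate this cochlear recipe.

Each pixel will be expressed as (F − F₀)/F₀, with F₀ its preflash mean. Speed will be the slope of distance against half-rise time. Because internal concentrations will be unknown, every loading batch will include both genotypes and both directions, compared at similar response amplitudes. Reported speeds will carry the qualification that esters also add some buffering.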